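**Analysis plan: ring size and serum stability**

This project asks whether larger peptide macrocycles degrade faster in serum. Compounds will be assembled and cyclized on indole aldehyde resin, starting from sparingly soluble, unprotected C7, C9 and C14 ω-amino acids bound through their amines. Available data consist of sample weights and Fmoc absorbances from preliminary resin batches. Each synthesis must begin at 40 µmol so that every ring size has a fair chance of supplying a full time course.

**Preparation.** Production batches will be loaded by reductive amination in 3:2 acetic acid/methanol over 3 Å molecular sieves. Trimethyl orthoformate, although apparently better matched to acid, would cut loading to around a third and could leave time courses short of material.

Each 150 mg of resin will receive 5 g of sieves, 5 mL of anhydrous methanol and 20 equivalents of linker predissolved in 7.5 mL of glacial acetic acid. Following 18 hours of shaking at 37 °C, the sieves will be removed. Reduction will use 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol (18 hours, room temperature), with hood venting for hydrogen and HCN, and cyanide waste disposal.

**Calculation.** Dry, dust-free, Fmoc-protected samples will be treated with piperidine. Loading (mmol/g) will be calculated as A301 × volume (mL) × dilution / (7.8 × sample mg), using a 1 cm path. Each synthesis requires 0.040/loading grams.

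**Uncertainty.** The expected benefit rests on little evidence and may depend on chain length, so only measured loadings will be used. Ring closure will be confirmed separately before stability testing.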